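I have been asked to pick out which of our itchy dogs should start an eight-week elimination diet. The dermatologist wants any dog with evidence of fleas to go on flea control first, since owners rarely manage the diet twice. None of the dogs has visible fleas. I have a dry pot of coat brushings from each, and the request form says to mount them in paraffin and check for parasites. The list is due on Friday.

My list depends on catching traces, and slides alone could miss nearly half the detectable positives, sending those dogs onto the diet prematurely. A speck hides in oil but bleeds visibly into wet paper. So I'll halve each sample dry. Half goes on white blotting paper with three drops of water, dries for ten minutes and gets tapped clean. Half goes into paraffin for microscopy. One reddish halo or one dark red comma-shaped or round particle means flea control first. Where only paper reacts, I'll ask whether the skin was bleeding.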